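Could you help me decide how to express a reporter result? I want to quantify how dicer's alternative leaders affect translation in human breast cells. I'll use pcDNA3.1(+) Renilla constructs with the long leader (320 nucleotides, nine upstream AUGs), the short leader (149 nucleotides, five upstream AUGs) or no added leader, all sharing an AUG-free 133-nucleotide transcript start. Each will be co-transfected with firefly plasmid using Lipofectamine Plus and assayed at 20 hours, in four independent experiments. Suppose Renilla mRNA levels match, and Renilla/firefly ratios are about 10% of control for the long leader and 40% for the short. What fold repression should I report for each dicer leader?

Let's follow the signal from plasmid to light. First the DNA enters the cells, with an efficiency that varies between wells. The firefly plasmid goes in with it, so the ratio takes care of most of that variation.

Next we make RNA. A leader could change transcription or stability, and upstream reading frames can trigger decay, so less light might simply mean less message. To explain these results, though, we would need about 90% and 60% less Renilla mRNA, and the levels match. Cryptic splicing could alter a leader without changing total RNA, but nothing here points to it, and an RT-PCR across the leader would reveal it.

Now a ribosomal subunit loads at the cap and scans. In every construct it crosses the same 133 nucleotides, which contain no AUG to divert it. We might worry that this extension changes how the dicer AUGs are recognised, since an AUG very near the cap is easily skipped. That could shift the exact values relative to native dicer mRNA, but it would matter mainly for an AUG within the first few tens of bases, and it leaves the reporter comparison valid. Ribosomes that then initiate upstream, stall or drop off never make Renilla, and that loss is the repression we want to measure. Those reaching the Renilla start make the same enzyme in every construct, so light per molecule and protein turnover cancel.

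We therefore divide the control by each result and report about 10-fold repression for the long leader and 2.5-fold for the short, equivalent to reductions of 90% and 60%. The long leader is about four times as repressive. We should describe these as reductions in translation relative to the no-added-leader reporter at matched mRNA levels. Attributing them specifically to the upstream AUGs would require mutating those codons.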